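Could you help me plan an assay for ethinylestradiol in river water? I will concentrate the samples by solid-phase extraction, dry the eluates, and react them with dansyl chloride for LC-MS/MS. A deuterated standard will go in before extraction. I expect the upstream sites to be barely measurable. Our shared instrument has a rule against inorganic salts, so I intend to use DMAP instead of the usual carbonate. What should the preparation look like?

Make quinuclidine your first candidate for the base. With estradiol, exchanging carbonate for DMAP alone sacrifices about a third of the dansyl signal, and more than half with pyridine-3-sulfonyl chloride. Quinuclidine in acetonitrile roughly matches the buffer, though why it beats DMAP is unknown. Ethinylestradiol is a different phenol and river extract a different matrix, so you need to check that the benefit carries over.

Your deuterated standard would conceal such a loss because both peaks would shrink together. At unchanged noise, losing a third raises the quantification limit by half, which could cost you the upstream sites.

1. Dry equal portions of an ethinylestradiol standard, and equal portions of a pooled, spiked river extract.
2. To half the portions of each, add 20 µL of dansyl chloride at 2 mg/mL and 20 µL of quinuclidine at 1 mg/mL, both in acetonitrile.
3. Heat at 60 °C for 15 minutes, evaporate, and dissolve in 40 µL of mobile phase.
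4. Prepare the others by the usual carbonate procedure, ending at the same volume. Arrange to run these few references where salts are permitted.
5. Inject 10 µL of both sets on that same instrument and compare absolute peak areas, since internal standard ratios will not reveal a shortfall. The solvents differ too, so you are comparing whole procedures.
6. If quinuclidine gives less, first try more base or longer heating. Then check for ion suppression by post-column infusion.

Include an extraction blank, because high background and interfering peaks are common in dansyl assays. You may see DMAP recommended for estradiol with the aryl fluoride MPDNP-F, where it is slightly better than quinuclidine, but that advice does not transfer to your reagent.

Adopt quinuclidine for the survey once its areas are close to those from carbonate.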